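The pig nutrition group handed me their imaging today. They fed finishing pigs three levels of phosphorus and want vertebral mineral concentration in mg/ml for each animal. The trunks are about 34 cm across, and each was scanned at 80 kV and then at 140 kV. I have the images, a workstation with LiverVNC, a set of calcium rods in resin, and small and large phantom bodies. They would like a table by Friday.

My usual move would be to type in a calcium ratio and leave the other settings alone, but that leaves the iodine beam-hardening correction running. It takes my entry as a head-sized iodine value and rescales it for the trunk, further than calcium warrants.

Which way would that push me? I am tempted to say that a bigger animal means a lower ratio. Yet with sequential 80/140 kV it can go up, even though it can go down with a split filter. Calculated over true concentration is roughly (R_true − 1)/(R_effective − 1), so an inflated effective ratio gives low readings. At this size I would lose around a fifth, and bone would stay bright on the virtual non-contrast images. With a split filter, the denominator could approach or cross zero, and the images could saturate black or white.

So I need scanner time before I touch the pigs. First, I will scan the rods, including plain resin, in the large phantom with the animal protocol. I will plot low-energy HU against high-energy HU and take the slope, then repeat in the small phantom. This behaviour is documented on only one scanner, so I want to see our own trend.

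Next I will enter the large-phantom slope and switch the iodine correction off. Those two actions belong together, since the trunk-sized slope alone would have size counted twice and make matters worse.

I will set fat and resin as the bases for the rods, and use marrow-appropriate bases for the animals. For each phantom size, I will fit enhancement HU against known concentration to get my conversion to mg/ml.

Finally, I will subtract the plain rod's virtual non-contrast value from those of the others. An upward drift with concentration means my ratio is too high, and a downward drift means it is too low. Smoother reconstruction will not cure either. Once that plot is flat, I can make the table.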